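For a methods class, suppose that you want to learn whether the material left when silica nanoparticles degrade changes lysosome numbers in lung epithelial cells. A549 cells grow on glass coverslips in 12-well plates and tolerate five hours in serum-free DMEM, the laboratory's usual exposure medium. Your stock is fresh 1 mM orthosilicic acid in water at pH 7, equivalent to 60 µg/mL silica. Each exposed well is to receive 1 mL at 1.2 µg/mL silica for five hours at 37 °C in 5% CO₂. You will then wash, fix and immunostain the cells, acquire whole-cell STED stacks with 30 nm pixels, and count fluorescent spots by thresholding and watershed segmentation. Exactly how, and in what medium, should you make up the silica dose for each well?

The dilution is the easy part. We need 1.2/60 = 1/50 of the stock concentration, so each 1 mL takes 20 µL, giving 1 mM/50 = 20 µM silicic acid.

Will it still be dissolved when it reaches the cells? Silicic acid polymerises above roughly 2 mM at neutral pH. Our fresh stock is below that and our dose far below, so DMEM's salts and warming should not create particles. We therefore have no need for sonication or for serum as a dispersant. Serum withdrawal can itself alter lysosomes, but the cells tolerate it, and controls will share both that and the 2% added water.

Next the dose sits for five hours in warm, slightly alkaline medium over a glass coverslip, which can release the very compound we are testing. Could that matter? An 18 mm coverslip has about 2 × 3.14 × 0.9² ≈ 5 cm² of surface. At roughly 1.6 g of silica per cm³ of glass, our 1.2 µg dose corresponds to a layer of 0.0000012/(1.6 × 5) cm, or 1.5 nm. Very slight dissolution could therefore rival the dose and leave our controls partly exposed. We don't know that it will, and STED needs the optical quality of those coverslips, so this calls for a measurement before any change of support.

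So we should use the usual serum-free DMEM, warmed and equilibrated with CO₂. Just before exposure, we mix 20 µL of stock into 980 µL of medium per well, scaled up as one batch in polypropylene, then replace each well's medium with 1 mL. Controls get 20 µL of water in place of stock.

We can be confident that this adds 1.2 µg/mL as dissolved monomer, but less sure of the background. Our one precaution is to measure dissolved silicon in medium from control and dosed coverslip wells after five hours, because a high background would make an unchanged lysosome count hard to interpret.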